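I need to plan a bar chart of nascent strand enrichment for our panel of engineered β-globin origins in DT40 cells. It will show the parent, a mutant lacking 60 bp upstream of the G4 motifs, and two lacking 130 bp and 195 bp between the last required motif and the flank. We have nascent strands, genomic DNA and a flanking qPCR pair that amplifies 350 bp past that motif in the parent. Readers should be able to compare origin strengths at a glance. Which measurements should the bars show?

I need every bar measured equally far from the last required G4. Our pair stays at 350 bp in the upstream mutant, but lands at 220 and 155 bp in the other two. In DT40 cells, measuring nearly 200 bp closer about doubles a shortened β-globin origin's signal, so my tallest bar could mostly reflect position.

I'll move those two amplicons about 130 and 195 bp further into the flank and calibrate every pair on the corresponding line's genomic DNA. The figure will show the values near 350 bp, with each distance in the legend.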